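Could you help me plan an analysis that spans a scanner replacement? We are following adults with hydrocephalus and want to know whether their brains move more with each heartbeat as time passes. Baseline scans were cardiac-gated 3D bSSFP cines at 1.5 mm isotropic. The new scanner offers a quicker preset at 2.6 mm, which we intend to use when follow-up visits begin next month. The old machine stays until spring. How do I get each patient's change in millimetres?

Change that preset to 1.5 mm before anyone returns. The suitable method is phase-based optical flow, and voxels coarser than about 1.8 mm can inflate its estimates, even with matrix size and physical smoothing matched. Stable patients could appear to change.

You might expect large voxels to average movement down. However, the method infers motion from intensity changes, so fluctuating brightness in voxels mixing tissue and cerebrospinal fluid may register as displacement. That explanation is untested, and the evidence for the bias is qualitative, so there is no correction factor.

Process both visits as follows.

1. Pad the images to one matrix, since its size determines the filters. Image padding preserves voxel spacing, whereas k-space padding changes it.
2. Apply a six-orientation complex steerable pyramid to each frame, obtaining responses R with amplitude A and phase φ.
3. Repeat the cardiac cycle five times and retain heart rate harmonics one to four in the phase changes Δφ.
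4. Calculate ∇φ = Im(conj(R)∇R)/A². Demodulate R before differentiating numerically, then restore the carrier term analytically.
5. Find the displacement u minimizing Σ W·A²(∇φ·u − Δφ)² over orientations, the two finest levels and a Gaussian window W. Begin with σ = 6 mm, or four of your voxels, and convert u to millimetres.
6. Amplify each level and temporal band separately, keeping those with coherent motion. Raise σ until the field stabilizes, then freeze the settings.
7. Mask anything moving over 1.5 voxels, where the linear approximation fails. Log heart rate and look for global flicker, since both can alter amplitudes.

While you have both machines, scan a volunteer twice on each and compare scanner differences with scan-rescan variability. Include 2.6 mm if you still hope to use it. Check amplitudes against DENSE or time-integrated phase-contrast velocities, and report your outcome as change in apparent displacement.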